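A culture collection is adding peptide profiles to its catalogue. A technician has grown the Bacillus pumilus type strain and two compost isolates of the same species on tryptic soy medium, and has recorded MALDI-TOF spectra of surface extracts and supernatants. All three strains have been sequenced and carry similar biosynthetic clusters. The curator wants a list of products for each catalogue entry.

Build each entry from that strain's own peaks, with a proven pumilacidin producer processed in parallel. This follows from what a peak requires.

First, the cell must make the compound. Genes only make that possible, and the type strain can carry the pumilacidin cluster without yielding detectable product. Similar genomes therefore need not give similar entries.

Second, synthesis depends on growth conditions. Add LB and glucose–glutamate cultures, and harvest at several points from 8 to 72 hours.

Third, the compound must enter the sample. Pumilacidins largely remain on cells, so seek their 14 Da ladder at m/z 1050–1150 in surface extracts, where plantazolicin also appears near 1336.5. Supernatants commonly give bacillibactin at 883.4, which identifies no species.

Fourth, extraction and ionisation must work, which the producer demonstrates.

Hence, list a product when blanks, adducts at +22 and +38 Da, and fragmentation support it. Write "not detected under these conditions" when it is missing throughout, the producer is positive and protein fingerprinting confirms identity. Few strains have been characterised, so the compost isolates could go either way.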